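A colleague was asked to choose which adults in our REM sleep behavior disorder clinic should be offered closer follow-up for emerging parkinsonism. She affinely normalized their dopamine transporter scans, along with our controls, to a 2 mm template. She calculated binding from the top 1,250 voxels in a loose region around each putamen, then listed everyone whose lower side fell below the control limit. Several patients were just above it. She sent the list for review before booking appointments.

This list may miss small-headed patients. Striatal size rises only as intracranial volume^0.4, so normalization overenlarges their striata, and the top 1,250 voxels give a reassuringly high value. Large-headed patients face the opposite error.

She should rerun patients and controls with N = round(1250 × DET^0.6), where DET is the absolute native-to-template affine determinant in millimeter coordinates and is larger for smaller heads. She must then recalculate the control limit, since normal values fall by about a tenth, and confirm that controls' binding depends less on DET before redrawing the list.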